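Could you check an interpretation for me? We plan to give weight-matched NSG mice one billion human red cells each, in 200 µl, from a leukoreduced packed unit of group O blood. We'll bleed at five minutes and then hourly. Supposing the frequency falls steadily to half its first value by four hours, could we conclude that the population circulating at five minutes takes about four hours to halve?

Your reference sample comes after the process has started, so I first asked whether it might catch a passing disturbance. When something drops quickly and then recovers, a reference taken at the bottom makes later losses look smaller, or even like gains.

That happens with unwashed, leukocyte-enriched whole blood in these mice. Some human cells are already out of circulation at five minutes, and normalized red cells tend to climb past 100% over 2–4 hours, probably because sequestered cells return.

But your interpretation would be upset only by such a rebound, and leukoreduced packed cells decline without one. They do suffer an initial loss, which your claim about the five-minute population doesn't include. So yes, your conclusion would stand. Set the first bleed to 100%, plot the hourly values, and report the observed 50% crossing as the halving time from that baseline.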